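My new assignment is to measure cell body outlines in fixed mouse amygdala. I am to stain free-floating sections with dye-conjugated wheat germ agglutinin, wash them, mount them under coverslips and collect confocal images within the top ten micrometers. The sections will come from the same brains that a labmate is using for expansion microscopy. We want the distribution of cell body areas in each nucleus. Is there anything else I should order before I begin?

Wheat germ agglutinin (WGA) in mouse brain makes me think about retention, so I should work out whether that applies. The trouble comes when the tissue is embedded in a gel and expanded. Standard anchoring holds the WGA signal poorly, and a strong initial stain can end up faint. For that job I would try biotinylated WGA, streptavidin acrylamide before gelling and a biotin dye afterward. Since findings vary from lab to lab, I'd check it beside the ordinary stain and a section with no lectin.

But my sections go straight from the wash to a coverslip. Sharing brains with an expansion project changes nothing about them. My label never has to attach to a gel, survive digestion or denaturation, or spread through a larger volume. The stain I see is the stain I will measure.

Depth is also fine. The conjugate reaches a few tens of micrometers into mildly permeabilized tissue, and I'm staying close to the surface.

I have nothing extra to order. I'll stain directly, mount the sections and measure the outlines.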